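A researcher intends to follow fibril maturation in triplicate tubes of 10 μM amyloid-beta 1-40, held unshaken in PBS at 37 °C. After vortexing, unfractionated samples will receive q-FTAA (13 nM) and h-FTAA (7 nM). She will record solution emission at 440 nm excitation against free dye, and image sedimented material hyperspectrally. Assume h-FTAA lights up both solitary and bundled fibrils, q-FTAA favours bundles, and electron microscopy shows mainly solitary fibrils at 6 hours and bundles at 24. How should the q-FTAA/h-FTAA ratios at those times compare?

The ratio depends on which binding sites are available to each dye. At 6 hours, solitary fibrils should light up h-FTAA while offering relatively few sites for q-FTAA. By 24 hours, bundles should support both, adding q-FTAA emission near 500 nm relative to the h-FTAA emission near 540 nm and beyond. With only 20 nM total dye against 10 μM peptide, competition for sites should be slight.

Soluble oligomers could contribute fluorescence because the solution is unfractionated. To reverse the comparison, however, they would have to produce strong, preferentially q-FTAA emission at 6 hours. That is unlikely for a dye favouring bundled structure. Any early species detected by h-FTAA would instead lower the 6-hour ratio, enlarging the expected difference without changing its direction. Imaging the sediment also largely excludes soluble material and so provides a check.

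Spectral overlap and energy transfer from q-FTAA to nearby h-FTAA could compress the change. Erasing it would require most of the additional q-FTAA emission to be lost or masked, which is unlikely at roughly one dye per 500 peptides. The ratio should nevertheless be treated as an index of maturation rather than a direct measure of the fraction bundled.

The q-FTAA/h-FTAA ratio should therefore be higher at 24 hours than at 6 hours. The early spectrum should be dominated by h-FTAA, and the later one should show a stronger blue-green q-FTAA component, both in solution and in the sediment. The size of the increase cannot be predicted from the information given.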